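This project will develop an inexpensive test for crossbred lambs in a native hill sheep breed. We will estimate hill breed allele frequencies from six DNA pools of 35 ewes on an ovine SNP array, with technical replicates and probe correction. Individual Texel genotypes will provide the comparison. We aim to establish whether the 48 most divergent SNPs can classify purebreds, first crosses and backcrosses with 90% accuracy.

**Baseline comparison.** Array-typed pools can overstate differentiation despite replication and probe correction, which could flatter the test. To learn whether ours do, we will individually genotype the ewes from two pools at the panel SNPs and calculate Fst against the Texels from each data type.

**Adjustment.** We will omit this stage only if pooled Fst proves no higher. Hill frequencies of 0 and 1 will be set to 0.025 and 0.975, with these limits refined from the true frequencies of alleles scored as absent. For each hill frequency f, we will sample Beta(kf, k(1 − f)) and retain the first value closer to the Texel frequency. We will begin with k = 200 and decrease it until simulated parental Fst declines by at least the observed difference. This serves as a stress test, since its predictive value has not been demonstrated.

**Decision.** We will simulate assignment from the original and any adjusted frequencies, then repeat with populations excluded from SNP selection. Acceptance requires 90% throughout. A pass confined to unadjusted data will trigger individual genotyping of all baseline ewes and a new assessment.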